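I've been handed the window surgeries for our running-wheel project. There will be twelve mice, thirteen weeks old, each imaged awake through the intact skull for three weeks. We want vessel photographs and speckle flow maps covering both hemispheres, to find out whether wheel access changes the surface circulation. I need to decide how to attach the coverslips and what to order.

The natural first move is to spread some cyanoacrylate, or a Metabond-like cement, and get the glass on before it sets. But a single layer covered wet leaves blind patches, and I'd be stuck with them for the entire project. I could live with an existing cyanoacrylate window whose patches missed everything we analyze. Here we want the full field.

NOA61 leaves fewer patches and makes more surface vessels visible. Perhaps that's because it waits for ultraviolet light while I correct defects. Or perhaps the other glues set unevenly under glass, and thin coats would be just as good. I shouldn't treat either explanation as settled.

At the bench, I'll begin with clean, dry bone and no chemical pretreatment. A little NOA61 goes in the center, and I remove its bubbles. Next comes the 10 mm coverslip, 0.13–0.16 mm thick, and I top up from the edges. Then I stop and hunt for bubbles under magnification. They form easily in this adhesive, and this is my last chance to get them out. Finally I shield the eyes and cure at 310–330 nm for two to five minutes, switching off once it's solid to limit heat.

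Since the outcome varies from lab to lab, I want my own comparison. I'll request fresh surplus cadavers and make about three full-size windows each way, NOA61 and our usual. After an hour, a labmate will score the hidden fraction from coded, magnified images. A difference has to exceed the scatter within each method, and even then it won't tell me the mechanism. Two very patchy sets would send me back to skull preparation and bubble removal.

I'll also examine the first live mice weekly, as living skull may differ. Mild clouding after week two wouldn't surprise me, and our schedule fits within the four usable weeks. We have no reliably clear method to preserve, so I'm ordering NOA61.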